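A mutant yeast colony can carry a correctly repaired leucine gene and still fail to grow without leucine. Nobody knows why, but a DNA repair assay scored by growth consequently undercounts that kind of repair, however well its replicates agree. The plate demands both repair and growth, and reports the failure of either as the same blank.

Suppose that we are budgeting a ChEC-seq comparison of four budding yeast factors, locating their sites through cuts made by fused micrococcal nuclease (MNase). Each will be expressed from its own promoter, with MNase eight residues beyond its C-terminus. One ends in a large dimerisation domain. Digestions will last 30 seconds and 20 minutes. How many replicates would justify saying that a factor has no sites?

No number would, with this design. Binding, like repair, is recorded only if something else succeeds, and here that is cleavage. Eight residues suffice for some factors but leave others without detectable cuts, probably because the enzyme cannot reach DNA. The factor with the terminal domain is the obvious suspect, and every replicate would repeat its false negative.

Spend first on a shared linker of about 33 residues, with 3×FLAG between factor and nuclease. Test a short version only beside the long one, since trimming need not tighten cuts or make them directional. For direction, tag the end held nearest DNA. Once each fusion cuts known sites well above random regions, replicate the 30-second samples and call sites and orientation from those. The 20-minute samples are optional, and their poor-motif peaks require separate validation.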